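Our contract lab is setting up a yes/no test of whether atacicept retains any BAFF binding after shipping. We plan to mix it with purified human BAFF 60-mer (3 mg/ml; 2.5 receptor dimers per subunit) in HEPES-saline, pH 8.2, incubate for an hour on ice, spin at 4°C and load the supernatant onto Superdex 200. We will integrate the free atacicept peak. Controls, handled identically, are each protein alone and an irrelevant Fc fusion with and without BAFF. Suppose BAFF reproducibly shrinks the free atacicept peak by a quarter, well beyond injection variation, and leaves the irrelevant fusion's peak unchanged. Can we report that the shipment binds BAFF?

We are measuring how much atacicept stays soluble and elutes at its usual position, so let's ask what could take a quarter of it away. It could move into a soluble complex, end up in the pellet, stick to a surface or simply be underloaded.

The pellet deserves attention because we are mixing a bivalent receptor with a 60-mer at high concentration. They could easily form a network that spins out, leaving no complex peak. But that network is built by binding, so it gives us the right answer to a yes/no question. If shipping had made atacicept aggregate or stick to tubes by itself, we would see the same loss in the atacicept-only control. If BAFF were trapping proteins indiscriminately, or the mixing were changing recovery, we would expect the irrelevant Fc fusion to fall too, and it doesn't. Some nonspecific attraction peculiar to damaged atacicept is conceivable, but it is a strained explanation in saline for a receptor meeting its own high-affinity ligand.

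Injection variation is already excluded. The 60-mer runs near the void, well away from free atacicept, and any smaller BAFF species would show in the BAFF-only trace. Overlap from those would add absorbance, which works against the decrease we see.

Now we can check whether a quarter is a sensible amount. There is roughly one receptor site per BAFF subunit, and we supply 2.5 dimers per site. Filling every site removes 40% of the atacicept if each dimer uses one arm, or 20% if each uses both. Our 25% sits within that range, although crowding could lower occupancy. With receptor in excess, most of the peak should remain even for perfect material, so we cannot read the result as 25% activity or as full potency.

For the question being asked, the risk of a false positive is low. We can run the test as planned and, on that result, report that the shipment retains BAFF binding.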